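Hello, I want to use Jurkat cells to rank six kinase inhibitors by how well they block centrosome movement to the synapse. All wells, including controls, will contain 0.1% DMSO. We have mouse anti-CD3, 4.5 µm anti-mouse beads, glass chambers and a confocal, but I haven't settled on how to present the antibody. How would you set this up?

Solvent effects are the usual worry, but your matched DMSO takes care of the comparison. I would think harder about whether the stimulus stays where you assume it is. A target small enough to be swallowed can finish beside an organelle that never moved.

Jurkat cells can efficiently engulf 4.5 µm anti-CD3 beads, so a short centrosome-to-bead distance needn't mean polarization. A good inhibitor could look weak because beads still get inside, while one that blocks only uptake could top your ranking.

Use the chambers. Coat them with 25 µg/ml anti-mouse IgG for an hour at 37°C. Incubate cells with 1 µg/ml anti-CD3 for 20 minutes on ice, then transfer them for 15 minutes at 37°C, keeping each drug present. Fix with warm 4% paraformaldehyde, and stain with phalloidin and rabbit anti-tubulin. In z-stacks, score centrosomes that are both centered and at the glass. As drugs may alter spreading, also report centrosome height divided by cell height.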